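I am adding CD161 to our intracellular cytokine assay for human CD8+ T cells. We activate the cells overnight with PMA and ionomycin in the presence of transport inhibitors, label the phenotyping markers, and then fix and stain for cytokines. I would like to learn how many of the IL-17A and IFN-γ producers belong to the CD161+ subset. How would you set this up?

Treat CD161 as you treat the cytokines. After activation this strong, much of the receptor has left the surface, probably through internalization. Labeling it with your other phenotyping markers would put real CD161+ responders in the negative gate, whereas permeabilizing first brings some of that signal back.

1. Keep an unstimulated sample per donor and handle it identically.
2. Use only the viability dye, CD3 and CD8 before fixation.
3. Fix and permeabilize with transcription factor buffers, then block Fc receptors.
4. Combine anti-CD161 with both cytokine antibodies in permeabilization buffer, and stain for 30 minutes at 4°C. Choose DX12, which works on these fixed cells. Other clones need validation.
5. Wash twice with permeabilization buffer and acquire, setting gates on permeabilized fluorescence-minus-one controls.

Express CD161+ producers as a fraction of all CD8+ producers of each cytokine, stating that this includes surface and intracellular protein.

The evidence is thin and recovery may be partial, so compare both orders in a few donors. They should roughly agree without stimulation and diverge with it.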